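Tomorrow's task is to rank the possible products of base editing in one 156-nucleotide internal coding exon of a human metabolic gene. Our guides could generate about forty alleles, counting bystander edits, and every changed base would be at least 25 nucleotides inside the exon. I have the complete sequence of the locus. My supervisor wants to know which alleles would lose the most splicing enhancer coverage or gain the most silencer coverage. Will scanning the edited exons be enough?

Yes, it will. I would bring in the neighboring introns if I were separating real human coding exons from unused lookalikes at different loci, because comparing exon and flank coverage improves that call. These edits leave both introns untouched, though. Every allele would be measured against the same background, which adds nothing to their order.

I'll trim 3 nucleotides from each end of the sense-strand exon and calculate the fraction covered by the combined enhancer hexamers (ESEcomb) and silencer hexamers (ESScomb), separately. Then I'll rank by change from the unedited exon.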